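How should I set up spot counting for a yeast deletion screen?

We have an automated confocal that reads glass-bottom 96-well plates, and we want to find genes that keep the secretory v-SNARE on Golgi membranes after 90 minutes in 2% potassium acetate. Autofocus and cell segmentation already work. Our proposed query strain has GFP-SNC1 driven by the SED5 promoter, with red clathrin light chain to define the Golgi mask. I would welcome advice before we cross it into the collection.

Rebuild the query strain with GFP-SNC2 before you make any crosses. Put a single GFP at the N-terminus, at the SNC2 locus, and keep the SED5 promoter. The paralogs behave differently at this expression level. Acetate leaves Snc1 diffuse in almost every cell, so even your wild-type wells would look like the hits you want. Snc2 remains in bright, enlarged puncta, giving you a signal that a deletion can reduce. Adding a second GFP to Snc1 will not rescue the screen.

Next, build the mask from Drs2 carrying three C-terminal mCherry copies. Golgi PI4P falls during starvation and clathrin comes off the membrane, whereas Drs2 spans the bilayer and cannot be released that way.

Run a pilot plate of fed and starved parents, including your Snc1 strain, because the evidence for this behavior comes from one genetic background. Expect roughly five Drs2 spots in a fed cell and one to three in most starved cells. Have the software report the fraction of spot-positive cells in each channel first, then verify that the two colors overlap.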